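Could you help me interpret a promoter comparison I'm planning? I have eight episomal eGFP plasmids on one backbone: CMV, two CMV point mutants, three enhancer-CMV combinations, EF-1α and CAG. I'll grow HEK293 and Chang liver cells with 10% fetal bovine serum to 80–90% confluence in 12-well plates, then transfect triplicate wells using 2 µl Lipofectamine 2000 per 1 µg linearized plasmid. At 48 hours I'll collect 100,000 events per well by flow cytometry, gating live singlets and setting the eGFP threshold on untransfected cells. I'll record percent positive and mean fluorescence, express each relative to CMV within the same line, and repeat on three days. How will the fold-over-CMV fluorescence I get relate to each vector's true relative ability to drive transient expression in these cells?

Your fold-over-CMV values should be a good estimate of each vector's relative ability to drive transient expression in that line at 48 hours. A vector that repeatedly reads twice CMV is giving about twice as much eGFP under these conditions.

You might wonder whether Lipofectamine 2000 colours the result, since the reagent strongly affects how much DNA gets in. To distort the comparison, though, it would have to deliver some of your plasmids better than others. Cationic lipids bind DNA through its phosphate charge, largely regardless of sequence, and all eight constructs share a backbone, linear form and lipid-to-DNA ratio. Another reagent would raise or lower delivery for all of them together, and dividing by CMV within each line removes that shared factor. The longer EF-1α and CAG constructs supply slightly fewer copies per microgram, roughly 10–20% on a typical backbone, which matters only for near ties.

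Use mean fluorescence as your measure of output, stating whether it covers all live singlets or only positive cells. Report percent positive alongside it, since that reflects both delivery and how many cells clear the threshold. Average the triplicates, normalize to the same day's CMV wells, and treat the three days as your independent replicates. The geometric mean of those three ratios gives the fold difference for each vector, and their spread shows how finely you can rank them.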